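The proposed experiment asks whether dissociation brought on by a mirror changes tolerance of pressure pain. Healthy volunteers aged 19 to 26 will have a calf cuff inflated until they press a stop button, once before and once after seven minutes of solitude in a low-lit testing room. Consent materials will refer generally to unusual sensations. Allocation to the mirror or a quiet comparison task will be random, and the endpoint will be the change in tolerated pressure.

The comparison task will be reading a factual piece about Dutch painting, in identical surroundings for an equal time. Such reading does not measurably increase depersonalization/derealization (DPDR). The customary nature video does so here in average and high trait dissociators, which could make a real effect on pain look absent.

1. A preliminary run of mirror, article and video, with ample average and high dissociators, will check our setup. We will revise the room and consent wording if both controls increase DPDR, and retain reading if video does worse or the outcome is ambiguous.
2. Trait dissociation will be recorded a week ahead.
3. Each arm will rate DPDR and absorption separately, before and after its task.
4. Changes will be summarized by arm and trait level, with recruitment sufficient for this. Readers at average and high levels are expected to gain in absorption.
5. Final tolerated pressure will be compared between arms, adjusting for initial pressure.

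We will draw conclusions about dissociation and pain only if the mirror's DPDR increase exceeds the article's, in high dissociators as well as overall.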